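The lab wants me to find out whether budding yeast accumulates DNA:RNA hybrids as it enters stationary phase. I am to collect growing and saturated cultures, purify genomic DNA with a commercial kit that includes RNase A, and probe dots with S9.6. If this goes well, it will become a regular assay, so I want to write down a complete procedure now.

Above all, I must digest every sample with RNase III and count only the signal that RNase H then takes away. S9.6 recognizes double-stranded RNA too, so a darker stationary-phase dot would be ambiguous by itself.

The strong dot-blot background is known from E. coli K12 extracted with half the normal RNase A, where it differs between strains. In yeast, double-stranded RNA is known to disturb S9.6 mapping. I don't know how much my kit leaves behind, and I won't rely on its RNase A to clear it.

I'll use these recommended conditions, accepting that they haven't been weighed against other protocols:

1. I'll measure out two 300 ng aliquots of each preparation in RNase III buffer.
2. I'll pipette 2 U of RNase III into both.
3. I'll add 0.8 μg of RNase HI to only one.
4. I'll leave the tubes at 37°C for 3 hours.
5. I'll extract with phenol/chloroform and recover the DNA with ethanol.
6. I'll apply equal amounts to the same membrane and probe with S9.6.
7. I'll subtract each double digest from its partner and compare growth phases on those values. Whatever survives both enzymes never counts.

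Before dropping RNase III from the regular assay, I would need a separate check. For each growth phase, I'd process a mock digest, RNase H alone and both enzymes identically. I'd include a known hybrid, which RNase H must erase, and double-stranded RNA, which it must leave intact.

If RNase III lowers the signal beyond RNase H alone, I have contaminating RNA, though I won't have learned where it came from, and the enzyme stays in for all samples. If RNase H alone blanks every sample, that control is enough for these cultures and this extraction. Until I see that, RNase III goes into every tube.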